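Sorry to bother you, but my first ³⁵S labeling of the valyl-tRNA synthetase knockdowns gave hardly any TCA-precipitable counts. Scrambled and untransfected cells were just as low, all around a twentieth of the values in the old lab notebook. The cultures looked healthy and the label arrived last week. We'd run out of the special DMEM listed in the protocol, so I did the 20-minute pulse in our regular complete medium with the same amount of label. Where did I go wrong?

The regular medium is almost certainly the cause. The special DMEM lacks methionine and usually cystine, whereas ordinary DMEM contains about 200 µM methionine. Your label is typically at 0.1 µM or less, so it was swamped by unlabeled amino acid. That explains why the controls were equally low, and it means this run tells you nothing about the knockdown yet.

For the repeat:

- Get methionine- and cystine-free DMEM, and add 10% dialyzed serum, since ordinary serum brings methionine back. Check whether it also needs glutamine. Methionine-free RPMI from a neighboring lab will do for a short pulse.
- Wash twice with warm labeling medium and preincubate for 15 to 20 minutes. Keep this brief and equal across samples, because starvation itself suppresses translation.
- Pulse for 20 minutes with your protocol's amount of label, usually 50 to 100 µCi/mL, then wash with ice-cold PBS and lyse.
- Precipitate with cold 10% TCA, wash the filters with 5% TCA and then ethanol, and dry before counting. Normalize to total protein, since knockdown wells may hold fewer cells.
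- Include a well given 100 µg/mL cycloheximide from ten minutes before the pulse to define your background.

Before using more knockdown cells, try untransfected cells in the two media side by side. The deficient medium should bring you back near the notebook values. If it doesn't, count a little diluted label directly. Low counts there point to the counter's settings, the scintillant or the stock, while normal counts point to losses during precipitation, which carrier BSA helps prevent in dilute lysates.

If the medium will take a while to arrive, you can measure translation in complete medium with a ten-minute pulse of 10 µg/mL puromycin and an anti-puromycin blot. Your label has an 87-day half-life, so a week's wait costs only about 5% of its activity.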